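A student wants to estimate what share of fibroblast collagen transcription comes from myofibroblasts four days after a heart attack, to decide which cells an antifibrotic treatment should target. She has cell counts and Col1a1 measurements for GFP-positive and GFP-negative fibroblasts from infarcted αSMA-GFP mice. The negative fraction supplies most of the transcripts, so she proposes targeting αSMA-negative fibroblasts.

She should repeat the measurement on cells sorted by αSMA protein before choosing a target.

Question 1: Why might her estimate mislead her?

Answer: On day 4, expect only about one αSMA-positive cell in five to show GFP. Collagen transcripts from the other four are credited to the wrong population, which could reverse her conclusion.

Question 2: Would finding αSMA in about nine tenths of green cells reassure her?

Answer: It would not, because that says nothing about missed cells. She must co-stain day 4 fibroblasts and also count how many αSMA-positive cells are green and how many dark cells contain αSMA. This check matters because the shortfall is thinly documented and may vary between lines.

Question 3: How can she obtain the right shares?

Answer: After piloting RNA recovery, she should sort fixed, antibody-stained fibroblasts, keeping green cells out of the negative group. She should then weight each group's Col1a1 per cell by its abundance. GFP sorting should work at a validated day 10, when agreement generally tops 90% both ways, but would describe later collagen production.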